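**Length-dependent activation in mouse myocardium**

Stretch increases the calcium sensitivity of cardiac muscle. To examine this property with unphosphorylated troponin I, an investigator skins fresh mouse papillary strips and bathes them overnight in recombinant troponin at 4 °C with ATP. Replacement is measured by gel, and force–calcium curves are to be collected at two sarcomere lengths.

The phosphorylation of the added protein does not establish that of the finished strip. Native troponin persists, and kinases left in the lattice probably modify incoming troponin even in cold solution with no added cAMP. Rat preparations can end up near 0.9 mol Pi/mol. That estimate has limited support, and mouse tissue may differ.

First examine exchanged strips by Phos-tag Western blot. Band intensities give mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P). If this is already low, no treatment is needed.

Otherwise, make dephosphorylation the final preparation step, leaving little time for phosphate to return. Three rigor washes remove ATP. Three further washes, containing 1 mM MnCl₂ and no EGTA, supply the metal required by lambda phosphatase. Incubate with 3,000 units/mL for one hour at room temperature, aiming below 0.1 mol Pi/mol. Follow with three ten-minute relaxing washes, set the length and record promptly.

The enzyme also strips troponin T, myosin-binding protein C and the regulatory light chain, making it unsuitable when their native phosphorylation must be preserved.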